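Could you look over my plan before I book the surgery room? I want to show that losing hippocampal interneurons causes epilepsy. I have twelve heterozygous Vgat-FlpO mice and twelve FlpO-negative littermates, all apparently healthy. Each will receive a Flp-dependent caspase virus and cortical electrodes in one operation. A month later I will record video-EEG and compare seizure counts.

Add unablated carriers. Injected, implanted Vgat-FlpO heterozygotes can seize without ablation, possibly half or more of them, so your comparison mixes cell loss with genotype. The evidence is limited, so measure your own colony.

Caspase delivered at implantation allows no clean baseline. Switch to ablation you can trigger later, and randomize identically operated carriers to ablation or control treatment. Allow two weeks of recovery, record at least one baseline week, and continue through ablation and four more weeks. For each week, subtract the controls' mean change in seizure frequency from that of the ablated mice.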